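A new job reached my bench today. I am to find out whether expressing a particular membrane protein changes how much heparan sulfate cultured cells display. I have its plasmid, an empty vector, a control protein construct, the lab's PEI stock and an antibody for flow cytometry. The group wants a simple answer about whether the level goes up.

Ordinarily I would hold PEI constant and assume it cancels, but that fails if my protein counteracts it. PEI pulls heparan sulfate inside cells, so merely preserving the starting amount would look like a gain over both controls.

I therefore need untreated cells and a second, decisive set of transfections using Lipofectamine, after checking that lipid plus vector leaves staining unchanged. Exceeding the controls and untreated cells with both reagents would support a real gain. Climbing back toward untreated levels only under PEI would suggest protection, and I would report that dependence.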